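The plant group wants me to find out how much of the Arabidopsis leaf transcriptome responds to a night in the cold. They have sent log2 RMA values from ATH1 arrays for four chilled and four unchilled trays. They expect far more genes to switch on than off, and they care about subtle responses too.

Before counting anything, I must plot between-group difference against mean intensity. RMA can leave a bend that would supply most of my subtle responders.

If I find one, I'll prune to 5,000 probe sets in four equal cuts, re-ranking each time and removing those whose ranks vary most across all arrays. My reference will be each gene's 25%-trimmed mean. Each array gets a lowess fit (span 0.25) of array minus reference against their average, using only that set so real induction survives. I'll subtract the fit from every gene, replot and then test.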